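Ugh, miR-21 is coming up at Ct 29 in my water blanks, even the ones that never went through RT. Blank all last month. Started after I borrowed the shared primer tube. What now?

The shared primer tube is the likeliest culprit, probably contaminated with miR-21 amplicon from someone's earlier run. A signal in water that never went through RT points to DNA getting in at the qPCR step, and the timing fits. Set that tube aside, warn whoever else uses it, and make a fresh dilution from a clean stock or order a new one.

To confirm it, run one small plate with three or four water blanks per condition. Test all fresh reagents, then the same mix with only the shared primer swapped in, then fresh primer with your current water and master mix. Include one positive cDNA, added last, to show the fresh mix works. If only the shared primer wells come up, you have your answer. If your own reagents come up too, they have picked up the contamination and should go as well.

If you use SYBR, the other possibility is primer dimer, especially if the shared tube has a different concentration or design. Check its label and compare the melt curves you already have. A blank peak that matches your samples suggests carryover, while a different peak suggests dimer, though miRNA products are short enough that the two can overlap. Going back to your old primer design and concentration should fix dimers. With a hydrolysis probe, dimers are unlikely to give this signal.

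If even the fresh blanks amplify, suspect the bench or pipettes. Wipe them with fresh 10% bleach followed by water, use filter tips, and set up with pipettes that never touch PCR products. Keep finished plates sealed, and split new primers into small aliquots of your own.

For the runs already done, samples at about Ct 24 or earlier are usable, since that background contributes roughly 3% or less. Repeat anything later than that. Your cDNA should be fine unless the shared tube was also used in the RT or tips went from the mix into your stocks.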